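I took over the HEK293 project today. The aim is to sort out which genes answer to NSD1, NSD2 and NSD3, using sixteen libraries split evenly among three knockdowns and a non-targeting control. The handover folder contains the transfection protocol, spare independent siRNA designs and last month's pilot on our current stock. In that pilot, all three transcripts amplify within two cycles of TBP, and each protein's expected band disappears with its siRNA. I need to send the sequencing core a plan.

My first question is whether every arm has an enzyme to remove. Seeing NSD1 on the list reminds me of HepG2, where its mRNA is down at about 1% of TBP or below, even though people have published phenotypes for it there. In such cells I would expect an NSD1 siRNA to give me little besides noise and off-target changes, and I might misread a steady histone mark as redundancy. If a target were undetectable in my stock, I would give its libraries to another arm.

The pilot answers that question. These are our own cells, the transcripts are in the same range as TBP, and the proteins are visible and can be depleted. Public expression data would add nothing to this decision. All three arms stay, and the plan is the ordinary one.

1. I will set up four independent transfections, each containing the control and all three knockdowns, so that day effects are shared across conditions. Every well gets the same total amount of siRNA.

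2. I will collect RNA and protein from parallel wells at the time point used in the pilot.

3. I will confirm depletion in these particular samples by RT-qPCR and western, with the usual control lacking reverse transcriptase, since any single transfection can fail.

4. I will blot H3K36me2 against total H3. If it barely moves after a good knockdown, compensation by the other enzymes is a reasonable idea to test.

5. I will have all sixteen libraries prepared together, then compare each knockdown with the control, including transfection day in the model and correcting for multiple testing.

6. I will retest the genes we care most about with the independent siRNAs, or by rescue, before calling them targets.

I can tell the core to expect four groups of four.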